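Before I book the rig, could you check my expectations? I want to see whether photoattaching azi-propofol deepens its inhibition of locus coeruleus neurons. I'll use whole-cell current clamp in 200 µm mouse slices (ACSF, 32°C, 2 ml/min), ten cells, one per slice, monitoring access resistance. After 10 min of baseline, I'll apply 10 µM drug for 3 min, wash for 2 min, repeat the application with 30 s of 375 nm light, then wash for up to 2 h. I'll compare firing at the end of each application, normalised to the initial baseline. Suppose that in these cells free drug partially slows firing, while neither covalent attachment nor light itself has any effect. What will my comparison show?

If light and attachment do nothing, the two applications should match, provided the cell sees the same free concentration each time. I doubt it will. Two minutes at 2 ml/min is only 4 ml, enough to exchange a typical chamber a few times. But azi-propofol is lipophilic, so it loads into a slice slowly and leaves slowly, probably over tens of minutes. The first three-minute application won't reach equilibrium, much of that drug will survive the wash, and the second will build on it. Normalising both to the initial baseline leaves that accumulation in the result, pushing in exactly the direction you're hoping for.

I'd interleave cells given the identical two applications without light and compare the groups, adding a light-only control. The long wash will help too, since a covalent effect should persist while free drug clears. Under your assumptions, lit and unlit cells would recover alike.

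As planned, your comparison will very likely show slower firing after the second application, which will look like photo-enhancement but reflect accumulated free drug.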